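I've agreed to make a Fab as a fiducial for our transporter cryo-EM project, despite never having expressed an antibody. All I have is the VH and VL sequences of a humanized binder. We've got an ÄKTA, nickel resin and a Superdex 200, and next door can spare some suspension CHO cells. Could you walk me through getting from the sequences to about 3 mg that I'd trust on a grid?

I'd cotransfect separate heavy and light chain plasmids, then purify by nickel and SEC. Allow four to six weeks.

1. Order codon-optimized genes in mammalian expression vectors, each with a signal peptide. Join VH to human IgG1 CH1, retaining the upper hinge cysteine that bonds to light chain but stopping before the core hinge, and add a C-terminal His tag. Join VL to its matching kappa or lambda constant domain, untagged.

2. Using your neighbors' transfection protocol, pilot 30 mL at 1:2 heavy to light, typically with 1 µg of total DNA per mL. Harvest around day 6, then scale for 6 mg to cover losses, often 200 to 500 mL.

3. Clarify and dialyze into 20 mM HEPES pH 7.5, 300 mM NaCl, because medium can strip nickel. Load, wash with 20 mM imidazole and elute with 250 mM.

4. Run the Superdex in HEPES with 150 mM NaCl, keeping the monomer. Expect about 50 kDa on a non-reducing gel and 25 kDa reduced. Concentrate to about 5 mg/mL and freeze aliquots.

5. Confirm heavy and light chain pairing by non-reduced intact mass spectrometry on the pilot and final batch. Some humanized heavy chains form inactive homodimers that pass for Fab on nickel, SEC and gels. If present, try 1:5 heavy to light or a light chain affinity resin, then recheck.

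6. Mix a 1.5-fold molar excess of Fab with transporter in its final detergent or nanodisc, and confirm coelution by SEC and gel before making grids.

If the pilot expresses poorly, outsourcing is usually quicker than optimizing.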